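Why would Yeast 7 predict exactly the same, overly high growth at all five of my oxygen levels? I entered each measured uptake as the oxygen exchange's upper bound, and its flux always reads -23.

You've set the wrong bound. Uptake is a negative flux in Yeast 7, so the lower bound limits oxygen consumption, while a positive upper bound only limits its release. Your five runs therefore all had effectively unlimited oxygen, and 23 mmol/gDW/h is most likely just what the model needs to respire the glucose you gave it. That explains both the identical growth and the high value.

For a measured uptake q, entered as a positive number in mmol/gDW/h, use model.reactions.r_1992.bounds = (-q, 0) in COBRApy. In MATLAB, use model = changeRxnBounds(model, 'r_1992', -q, 'l') and reset the upper bound to zero. This lets the model take up to your measured amount. To force exactly that uptake, set both bounds to -q. Give glucose, r_1714, its own measured value for each condition in the same way.

Also set both bounds of r_1117 to zero in all five runs. Once oxygen is scarce relative to glucose, a loop through this unsupported mitochondrial aspartate transport reaction can inflate Yeast 7's growth.

When you rerun, print the oxygen, glucose, ethanol and growth fluxes together. Oxygen should now follow your measurements, with biomass yield falling and ethanol rising as it gets scarce. If it still reads -23, print the bounds immediately before solving, as something is overwriting them. Should your lowest level be essentially anaerobic and give no growth, allow sterol and unsaturated fatty acid uptake, since making those requires oxygen.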